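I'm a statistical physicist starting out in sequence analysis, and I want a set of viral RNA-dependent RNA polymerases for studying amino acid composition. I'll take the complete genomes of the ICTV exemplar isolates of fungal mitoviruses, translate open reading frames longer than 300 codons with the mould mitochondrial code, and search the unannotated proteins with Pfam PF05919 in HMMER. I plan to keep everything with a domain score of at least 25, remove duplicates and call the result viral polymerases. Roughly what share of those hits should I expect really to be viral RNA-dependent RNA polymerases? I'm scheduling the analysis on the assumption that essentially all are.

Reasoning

PF05919 describes mitovirus RNA-dependent RNA polymerases, so the model is being applied to the very group it was built to recognise. A match establishes homology, and I need to consider whether anything in this input could be homologous without being a viral polymerase.

Plant mitochondrial and nuclear genomes contain integrated mitovirus remnants, which could make that label misleading in a search of general protein databases. Here, though, the sequences are complete genomes of designated fungal virus exemplars, so those host copies have essentially no route into the set. A mitovirus genome is also only a few kilobases long and typically carries one long reading frame, which encodes the polymerase.

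Translation could cause trouble because many of these viruses use UGA for tryptophan, and the standard code would fragment their proteins. The mould mitochondrial code handles that correctly. The polymerases are comfortably longer than 300 codons, so the length filter should retain them.

That leaves chance matches. A score of 25 bits is permissive for an enormous database, but this search contains few candidates. An occasional long reading frame on the opposite strand is very unlikely to match the profile that well, while real polymerases should generally score far higher.

I am confident that essentially all the hits, probably 99 to 100 percent, will be viral RNA-dependent RNA polymerases. The analysis can go ahead on the planned schedule.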